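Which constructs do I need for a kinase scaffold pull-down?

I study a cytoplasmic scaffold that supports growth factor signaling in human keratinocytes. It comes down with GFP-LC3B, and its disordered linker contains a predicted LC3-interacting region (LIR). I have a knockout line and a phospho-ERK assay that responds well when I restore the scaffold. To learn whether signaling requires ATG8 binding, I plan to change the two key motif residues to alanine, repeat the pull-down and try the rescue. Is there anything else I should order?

Human cells have six ATG8 paralogs, and an LC3B pull-down reports on only one. Your double-alanine mutant could lose LC3B, keep most of the others and signal normally through them. You would then wrongly conclude that ATG8 binding is dispensable.

The essential additions are a second mutant and five more baits.

1. Alongside the alanine mutant, make a deletion of the core and its C-terminal flank. Counting the aromatic residue as 0, start with −1 through +8. Refine this using conservation and a model of the bound peptide, sparing folded domains and localization signals.
2. Co-express each FLAG-tagged scaffold, including wild type, separately with GFP alone and with GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2.
3. Capture GFP, then blot inputs and eluates for FLAG, GFP and endogenous p62, which shows that each bait works. Make sure your lysis recovers any nuclear pool.
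4. Test wild type against LC3B F52A/L53A. Weaker binding to this docking-site mutant supports a LIR-type contact.
5. Divide recovered FLAG by input FLAG and by recovered bait, then express it relative to wild type. Require a strong, reproducible loss with every paralog that wild type binds, plus normal abundance, localization and turnover. If binding remains, revisit the boundaries or seek another site.
6. Put both mutants through your rescue to see whether phospho-ERK follows binding.
7. Confirm that the deletion still binds its kinases, and deplete several paralogs individually. Losing a relevant one should reduce signaling more with wild type than with the deletion.

Support for this deletion comes from a single protein, and the idea that flanking contacts preserve binding is unproven. Your panel will show what holds for your scaffold. If the alanine mutant passes, as many do, prefer it.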